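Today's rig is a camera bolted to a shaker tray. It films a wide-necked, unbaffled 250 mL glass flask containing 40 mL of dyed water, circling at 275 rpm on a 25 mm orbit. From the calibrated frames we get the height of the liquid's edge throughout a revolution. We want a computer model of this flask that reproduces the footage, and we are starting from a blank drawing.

Draw the rounded base so that it runs tangentially into the cone. Measure the widest inner radius R, the corner radius r and the wall's lean from vertical, α. Take the arc past upright, through 90° + α altogether. Your cone then starts at height r(1 + sin α), where the radius is R − r(1 − cos α).

Why bother? Because the natural shortcut, a quarter circle, finishes pointing straight up, and the cone then turns abruptly inward. Real glass has no such crease. You may object that the wall moves less than a millimetre, and a paraboloid calculation would reassure you. But liquid streams across that crease, which is probably why the crest and trailing edge can come out a centimetre or more too low. You can also get a shoulder at junction height that your camera never sees.

You will be tempted to blame contact angle, surface tension or the thin water film your mesh misses. All three matter little. Nor does agreement with an inviscid model clear you if it shares the crease.

We cannot say precisely how large the penalty is for this flask, so overlay your prediction on the footage and inspect crest and tail separately.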